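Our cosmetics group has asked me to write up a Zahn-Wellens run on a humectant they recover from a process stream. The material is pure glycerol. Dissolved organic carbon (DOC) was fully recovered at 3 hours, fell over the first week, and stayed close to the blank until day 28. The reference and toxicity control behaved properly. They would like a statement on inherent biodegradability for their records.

Before calling lost carbon degraded, I should ask where else it could have gone. With polymers and sorbing chemicals, a clean 3-hour sample is weak reassurance, because fragments formed later can cling to sludge or glass. Those cases need oxygen uptake measured beside DOC.

This sample is glycerol, though. It is a small, uncharged molecule that mixes freely with water and has very little affinity for sludge. It has no chain from which sticky fragments could be released, and microbes feed it directly into ordinary metabolism. It is also too involatile to be stripped by aeration. The usual reading of the curve holds, and I have no reason to order another experiment.

I will calculate removal as 100 × (1 − final blank-corrected DOC/blank-corrected DOC at 3 hours). With the final value near the blank, that comfortably clears the customary 70% level. My statement will give the percentage, the curve and the control results, and will conclude that the humectant is inherently biodegradable under the test conditions.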